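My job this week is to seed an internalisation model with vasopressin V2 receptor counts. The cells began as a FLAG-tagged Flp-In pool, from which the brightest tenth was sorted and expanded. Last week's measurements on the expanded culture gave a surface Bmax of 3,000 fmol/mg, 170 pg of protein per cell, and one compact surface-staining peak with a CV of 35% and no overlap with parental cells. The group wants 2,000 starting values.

What matters most is taking the shape from the staining of the culture I'm actually modelling, and that shows one compact positive peak. Had I known only that these were resistant cells with a common integration site, I'd have had to allow for anything from receptor-negative cells to very high expressers. These cells were measured after sorting and expansion, as was their Bmax, so an ordinary narrow distribution fits the job.

The mean is M = 0.602 × 3,000 × 170, which comes to about 307,000 surface receptors per cell. For a lognormal with the observed width, I get σ² = ln(1 + 0.35²) = 0.116 and σ = 0.34. That makes μ = ln(M) − σ²/2 about 12.58.

I'll take 2,000 standard normal numbers z and compute exp(μ + σz) for each. Once I've confirmed that their average is near M and that their width and bright tail resemble the scaled histogram, I'll pass them to the group.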